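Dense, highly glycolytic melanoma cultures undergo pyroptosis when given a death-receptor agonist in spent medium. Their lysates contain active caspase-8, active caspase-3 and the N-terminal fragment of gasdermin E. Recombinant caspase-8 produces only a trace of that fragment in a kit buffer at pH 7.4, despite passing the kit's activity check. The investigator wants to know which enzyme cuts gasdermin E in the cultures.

**Does the trace rule out caspase-8?** No. These cells may be acidic, and caspase-8 cleaves gasdermin E considerably better at pH 6.5 than in standard buffer.

**What should be run next?** Compare digests at pH 7.4, 7.0 and 6.5 on one gel, each with an enzyme-free control. Then match the assay to the treated cells' measured internal pH.

**Can fragment size identify the enzyme?** No, because both cut at Asp270. Caspase-8 seems able to work without caspase-3 in acidified cells, but the evidence is sparse, so deplete each separately.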